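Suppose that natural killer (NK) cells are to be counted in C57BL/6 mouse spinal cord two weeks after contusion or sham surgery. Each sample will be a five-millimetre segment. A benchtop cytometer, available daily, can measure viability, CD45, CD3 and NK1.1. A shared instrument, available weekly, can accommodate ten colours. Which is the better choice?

The smaller panel carries a one-marker definition into damaged tissue. Populations absent from a marker's validation may also be labelled, and are silently added to the total. Thus the bone dye calcein overstates zebrafish jaw mineral by also staining dead skin cells.

Here the lesion's microglia and macrophages might inflate the injured group and imitate NK entry. Both can carry NK1.1 in symptomatic SOD1-G93A cord, where microglial Klrb1c upregulation suggests real expression, so more gated cells need not mean more lymphocytes. Findings in that model are mixed, and contusion needs its own test.

Choose the shared instrument. Identify myeloid cells with CD45, CX3CR1 and F4/80, check their NK1.1 against their own background, and count only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells.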